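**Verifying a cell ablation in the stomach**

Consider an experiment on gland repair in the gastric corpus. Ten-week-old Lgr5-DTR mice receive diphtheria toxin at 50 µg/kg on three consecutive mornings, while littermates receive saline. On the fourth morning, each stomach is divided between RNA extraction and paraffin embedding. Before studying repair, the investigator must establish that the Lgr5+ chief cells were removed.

Stain sections for gastric intrinsic factor (GIF), which marks mouse chief cells, and count positive cells in vertically cut glands. Depletion equals 1 − (GIF+ cells per gland ÷ saline mean). Near-complete loss at the gland base indicates success.

Lgr5 mRNA can remain at control levels even when almost every chief cell is gone, apparently because surviving gland and isthmus cells upregulate it. Neither Lgr5 qPCR nor in situ hybridization should therefore decide the matter. Evidence is limited and varies between laboratories, so compare Lgr5 with GIF counts in your own animals.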